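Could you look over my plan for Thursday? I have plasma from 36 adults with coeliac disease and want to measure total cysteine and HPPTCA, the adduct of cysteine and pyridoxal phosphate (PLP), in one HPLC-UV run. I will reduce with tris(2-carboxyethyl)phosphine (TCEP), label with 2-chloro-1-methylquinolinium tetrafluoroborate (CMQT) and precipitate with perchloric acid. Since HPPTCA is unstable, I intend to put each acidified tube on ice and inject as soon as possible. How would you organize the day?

HPPTCA reacts with leftover CMQT slowly, and only after the acid goes in. Its peak grows for about five hours at room temperature, then stays steady for at least 48 hours. Icing and injecting promptly would miss much of it, and cysteine, which labels within minutes, would give you no warning. Build your day around that wait.

Start early by spiking pooled plasma with 1–100 µM HPPTCA. The unlabelled stock does need haste, so keep it dark at 4 °C and use it within four hours.

Mix 50 µL of each sample or calibrator with 50 µL of 0.2 M phosphate, pH 7.4, and 5 µL of 0.25 M TCEP. After 15 minutes, add 10 µL of 0.1 M CMQT. Five minutes later, add 10 µL of 3 M perchloric acid.

Now leave every tube at room temperature for five hours, without neutralizing or removing reagent. Calibrators need this too, because injecting them early would inflate your patients' results.

Spin at 12,000 × g for ten minutes at 4 °C, and let the supernatants queue overnight at room temperature. Use C18 with 0.1 M trichloroacetic acid, pH 1.7, and 11–40% acetonitrile over eight minutes, detecting at 355 nm. HPPTCA precedes the aminothiols. Calibrate by peak height after subtracting the pool's own signal. Percentage recovery is 100 × (spiked result − unspiked result) / added concentration.

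These timings come from one laboratory, so before Thursday, inject one preparation hourly and again the next day. Check also that cysteine, cystine and PLP separately give nothing at HPPTCA's position, and that pretreating plasma ultrafiltrate with sodium hydroxide removes the peak while raising cysteine. Be cautious with the reported plasma range of roughly 20–65 µM, which is about a thousand times that of PLP and awaits independent confirmation.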